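An insect microscopist would naturally assume that blue fluorescence marks resilin, the rubbery protein in a froghopper's jumping spring. But I read that ordinary cuticle shines blue under the confocal laser too, so the resilin tends to be overcounted.

Microbiologists similarly take optical density to mean cells. In brown wood hydrolysate it also includes the medium's colour, which bacteria can fade, concealing their own growth. Both readings have a second contributor that won't stay constant.

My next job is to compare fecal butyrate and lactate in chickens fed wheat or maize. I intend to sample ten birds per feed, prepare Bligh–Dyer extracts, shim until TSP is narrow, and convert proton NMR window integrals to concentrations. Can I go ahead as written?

I too would be assigning a summed signal to one source, so any other source becomes my error. Material beneath the peaks, probably macromolecules, would add area as cuticle adds blue, and would vary among birds as colour does among cultures. I might credit wheat with lactate it never produced.

The plan needs amending, since good shimming doesn't remove the broad 1–5 ppm background that these extracts can retain. I'll put matched fecal water aliquots from each feed through 3 kDa filters, rinsed ten times, then subtract a running local minimum from the extract spectra. A search of 175 Hz each way suits rats better than chickens, so I'll try several widths and use the closest match to the filtered baselines for every bird.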